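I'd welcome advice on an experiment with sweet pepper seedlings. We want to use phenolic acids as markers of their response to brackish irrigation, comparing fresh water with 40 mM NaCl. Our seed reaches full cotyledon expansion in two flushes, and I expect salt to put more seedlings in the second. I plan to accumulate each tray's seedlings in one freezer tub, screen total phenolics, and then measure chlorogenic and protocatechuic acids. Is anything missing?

Your expectation that salt will enlarge the second flush is the important detail. It means that salted and control tubs would contain different proportions of early and late seedlings. If the flushes differ chemically, your markers could move without any change within either flush.

In melon they do differ. Late sprouts average about four times the hydroxycinnamic acids and one quarter of the hydroxybenzoic acids of early sprouts at the same stage, and the two can respond differently to salt. That is established in seed from two hybrids at up to 50 mM NaCl. For pepper, find out before you fill the tubs.

1. Decide how large a difference in each marker would change your interpretation.
2. Sow four freshwater trays and four at 40 mM, using the lot intended for the main experiment.
3. Harvest each flush at full cotyledon expansion into its own container, tray by tray. Note the day, count and weight.
4. Quantify chlorogenic and protocatechuic acids individually on a dry mass basis. Don't rely on your total phenolics screen, because opposing differences can largely cancel in a sum.
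5. Compare concentrations between flushes, and compare the salt response of the first with that of the second. Use a model with flush, salt and their interaction, and a random term for tray.

This tells you whether the flushes can be treated alike. It cannot tell you why they might differ. Slow germination and growth in an older, thinned tray remain untested possibilities even in melon.

If concentrations and responses both agree within your margin, use one tub per tray for this lot at 40 mM. If either differs enough to matter, or readings are too low or scattered to decide, use two. There is no direct trial of that approach against pooling, but it preserves the comparisons you need. In that event, carry the same model into the main experiment, evaluate your markers within each flush, and report the flushes' shares and harvest days.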